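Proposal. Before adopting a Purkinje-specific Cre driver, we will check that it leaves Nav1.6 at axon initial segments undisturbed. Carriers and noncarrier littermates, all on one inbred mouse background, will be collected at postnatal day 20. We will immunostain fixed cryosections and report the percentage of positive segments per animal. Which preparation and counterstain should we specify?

Review. Many readers would query genetic background, but inbred littermates settle that.

The vulnerable step is equating antibody signal with presence after the sample has been chemically treated. Anything attached at or near a recognition site can lower the reading while the amount stays constant. The lipid carrier ApoE offers an example: one antibody underestimates its sialic acid-bearing forms, possibly because the sugars lie over its site.

Here the attachments would come from fixation. If you default to paraformaldehyde, some channel-containing segments may look negative, probably through masking and dim signal. Should carriers be affected more, you would discard a sound driver line.

A genotype difference of this kind can disappear with glyoxal plus a better antibody, although the evidence does not separate the two. Please specify a PBS flush, perfusion with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and overnight postfixation. Require an antibody pilot in which nearly all noncarrier segments stain. Ankyrin-G is too widespread in the granule layer for easy identification, so counterstain for Kv1.2 in the pinceau around each segment. Once pinceaux are confirmed in both groups, use the segments they identify as your denominator.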